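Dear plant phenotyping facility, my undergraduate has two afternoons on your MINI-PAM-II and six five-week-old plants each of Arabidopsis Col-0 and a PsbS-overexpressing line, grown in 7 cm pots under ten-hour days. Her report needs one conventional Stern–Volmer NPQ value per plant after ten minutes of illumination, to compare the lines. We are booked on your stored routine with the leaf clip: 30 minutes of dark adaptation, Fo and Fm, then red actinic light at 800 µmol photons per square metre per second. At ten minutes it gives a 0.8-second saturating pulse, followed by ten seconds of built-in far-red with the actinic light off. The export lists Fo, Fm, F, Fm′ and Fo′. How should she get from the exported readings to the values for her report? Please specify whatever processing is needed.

Conventional Stern–Volmer NPQ depends only on the maximum fluorescence after dark adaptation, Fm, and the maximum in the light, Fm′, so the issue is whether this routine leaves either needing correction.

Residual quenching would depress Fm, but 30 minutes of darkness is normally adequate for unstressed Arabidopsis, and the extra quenching associated with PsbS relaxes within minutes. Chloroplast avoidance movement can lower fluorescence and imitate quenching, but it is driven by blue light, and the actinic light here is red. The far-red period cannot affect Fm′ because it follows the saturating pulse. It serves to obtain Fo′, which enters parameters such as qP and qN but not NPQ. A 0.8-second pulse is standard, and nothing described suggests inadequate saturation.

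Photosystem I contributes some background fluorescence, but the conventional value leaves this in, so subtracting an estimate would change the quantity being reported. Differences in absolute signal between leaves cancel in the ratio, since both readings come from the same clipped area. Nor must quenching have reached a steady state, because the comparison is defined at ten minutes.

The standard calculation can therefore be used with high confidence, directly on the exported readings. For each plant, she should take its own dark-adapted Fm and its ten-minute Fm′ and calculate NPQ = (Fm − Fm′)/Fm′. As an illustration, an Fm of 1,500 and an Fm′ of 500 give an NPQ of 2.0, with no units. Fo, F and Fo′ are not used, and no further correction or normalisation is needed. She should report the six individual values for each line with their mean and standard deviation, compare the lines with Welch's t-test, and label the result as NPQ after ten minutes of red light at 800 µmol photons per square metre per second.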